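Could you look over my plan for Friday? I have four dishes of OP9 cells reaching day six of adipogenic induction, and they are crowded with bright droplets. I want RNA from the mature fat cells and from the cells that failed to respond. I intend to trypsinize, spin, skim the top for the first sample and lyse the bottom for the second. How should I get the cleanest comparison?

Check both fractions under the microscope before lysing or discarding anything. At day six, expect your OP9 pellet to contain every stage, about 7–40 µm across, with many cells above 35 µm. Your "nonresponder" RNA would therefore include the adipocytes. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floating adipocytes, and nobody knows why cultures differ.

Save a mixed, unspun aliquot, then spin the rest gently. Look for nucleated, lipid-rich cells at the surface, in the supernatant and in the pellet. Since the evidence for pelleting is qualitative, compare pellet counts and diameters with the aliquot, particularly above 30 µm. Missing cells may be higher in the tube, while free lipid suggests rupture.

If a cell layer floats, collect and wash it. Otherwise, separate gently by size, for example with a deterministic lateral displacement micropillar array calibrated on your cells. Conventional fluorescence sorting can lose about half the large cells even at 10 psi. Before extracting RNA, confirm maturity from diameter and droplet morphology, because small cells also stain for lipid.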